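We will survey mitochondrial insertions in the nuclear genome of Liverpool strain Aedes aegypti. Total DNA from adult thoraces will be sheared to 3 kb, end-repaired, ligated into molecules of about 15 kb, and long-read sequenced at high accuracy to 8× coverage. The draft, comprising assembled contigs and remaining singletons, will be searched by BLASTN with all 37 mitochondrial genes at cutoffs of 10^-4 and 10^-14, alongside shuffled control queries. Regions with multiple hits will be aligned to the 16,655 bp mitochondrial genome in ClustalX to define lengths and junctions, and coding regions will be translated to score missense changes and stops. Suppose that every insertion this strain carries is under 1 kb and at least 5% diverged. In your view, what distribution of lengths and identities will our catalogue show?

The deciding issue is whether genuine mitochondrial DNA can acquire nuclear flanks. Thoraces are packed with flight muscle, so total DNA will contain many mitochondrial genomes. Shearing cuts these into 3 kb pieces, and ligation then joins about five random pieces per molecule. Nearly every mitochondrial piece will therefore be attached to nuclear DNA before sequencing, and accurate reads will faithfully reproduce those artificial junctions.

The scale is substantial. Eightfold coverage of a roughly 1.3 Gb genome represents about 3.5 million pieces. Even if only 0.1% are mitochondrial, that gives roughly 3,500 false insertions in the reads. Assembly consensus could reject junctions seen only once, but retaining singletons returns those reads to the searched draft. Neither BLAST cutoff nor the shuffled queries will remove them, because the homology is real. Translation will simply show intact coding sequence, resembling a recent transfer.

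The catalogue will therefore most likely have two populations. The true insertions will be under 1 kb and at most 95% identical. Alongside them, and probably outnumbering them, will be artefacts clustered around 3 kb at nearly 100% identity, with few missense changes or stops, plus some truncated pieces and occasional longer ones. These would falsely suggest extensive recent transfer.

The remedy is to sequence unligated long DNA, or to ligate through recognisable adapters and split the reads before assembly. With the existing design, an insertion should be accepted only when several independent molecules share both junctions and its flanks belong to the same nuclear locus.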